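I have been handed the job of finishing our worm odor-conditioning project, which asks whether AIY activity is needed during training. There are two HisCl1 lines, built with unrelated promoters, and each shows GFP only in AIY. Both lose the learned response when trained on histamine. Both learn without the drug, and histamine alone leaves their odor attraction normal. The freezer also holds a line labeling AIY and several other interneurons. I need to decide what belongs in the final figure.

I should build the figure from the two AIY lines and analyze them in the ordinary way. For each, I will repeat the four conditions, odor or buffer crossed with histamine or none, on separate days. After three washes I will assay on drug-free plates, then test the odor-by-histamine interaction by two-way ANOVA. Nontransgenic worms will go alongside to check for effects of the drug itself.

Is there any reason to thaw the third line? There would be if the specific lines had learned normally. Other cells can cover for a silenced neuron, or a narrow driver can be too weak, so that outcome would not have excluded AIY. I would then have looked for a defect in the broader line, knocked down its HisCl1 in AIY, and asked whether learning came back.

But my specific lines already fail to learn, so nothing is masking the effect. Their promoters are unrelated, which also makes a shared, unseen site of expression unlikely. The third line can stay frozen. If the repeats hold, I will report that AIY activity is needed during training in this assay.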